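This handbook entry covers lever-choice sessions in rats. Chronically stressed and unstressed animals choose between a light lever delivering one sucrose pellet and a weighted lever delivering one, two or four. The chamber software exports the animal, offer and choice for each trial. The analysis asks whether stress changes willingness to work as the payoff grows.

A group's choice rate blends animals that track reward with any that always take the weighted lever. In humans, always-hard responding can be around threefold more common in patients, suggesting extra effort for small rewards while obscuring a deficit for large ones. Human results are inconsistent and may not apply to rats, so check every cohort.

1. Specify the flags and primary analysis beforehand, because exclusion can change the conclusion.
2. Graph each rat's choices by pellet number, since averages hide always-heavy and always-light animals.
3. Count both types per group and use Fisher's exact test. Rare, balanced cases matter little.
4. Run one mixed logistic model, including group, reward and their interaction, with and without those rats. Normal random effects alone may not accommodate them.
5. Report both sets of contrasts and intervals at each offer and for four minus one, because distortion varies with reward.
6. If the fits disagree, describe prevalence and flexible animals' behaviour separately. Exclusion automatically pulls down the group that loses more always-heavy rats.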